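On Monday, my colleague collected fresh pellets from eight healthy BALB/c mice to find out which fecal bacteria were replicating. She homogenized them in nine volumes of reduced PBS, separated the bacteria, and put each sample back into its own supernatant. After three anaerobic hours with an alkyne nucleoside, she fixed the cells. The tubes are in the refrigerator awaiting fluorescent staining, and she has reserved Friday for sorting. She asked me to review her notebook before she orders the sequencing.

The cells had nothing to grow on except fecal liquid already diluted tenfold with PBS. Although this looks faithful to the gut, it typically yields next to no EdU-positive bacteria. Poor support for replication is the probable, unproven reason. She can stain an aliquot to check, but a longer Friday session cannot recover label that was never incorporated.

I recommend repeating the incubation with half the supernatant replaced by broth, which should bring the signal near that of undiluted broth. She should stay anaerobic through the labeling step.

1. Homogenize new pellets 1:10 in PBS reduced with L-cysteine at 1 mg/mL.
2. Discard the debris after one minute at 700 × g, and harvest bacteria with three minutes at 6,000 × g.
3. Mix the retained supernatant with an equal volume of autoclaved, reduced BHI plus hemin.
4. Wash the bacteria, take them up in reduced PBS, and add one part to nine parts medium.
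5. Label at 37°C with 20 µM EdU for the full three hours, since shorter pulses weaken the signal.
6. Follow fixation in 40% ethanol with a click reaction using 5 µM far-red azide, a wash and SYBR Green counterstaining.

Her notebook also needs two controls. A pure-broth tube separates medium failure from chemistry failure and checks a ratio that has support only from one laboratory's healthy mice. A clicked tube without EdU provides the background to subtract from the positive share of DNA-stained cells. That net share varies by cohort, so she should measure it and then rebook, using target count / (net share × event rate × recovery).

The sequencing order should cover the input, the whole incubated community, the positives and sheath fluid. Enrichment must be assessed against the incubated community to allow for processing shifts.

Finally, her conclusion should describe capacity to replicate in supplemented medium, where abundant, rapid growers are favored. Bacteroides and Akkermansia can grow unlabeled, so their absence would not establish dormancy.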